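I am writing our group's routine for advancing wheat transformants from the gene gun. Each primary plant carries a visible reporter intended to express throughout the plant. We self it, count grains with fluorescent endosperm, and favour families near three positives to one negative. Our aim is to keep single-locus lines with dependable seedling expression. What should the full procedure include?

The essential addition is a grain-by-grain comparison of endosperm and seedling for every event. Both normally inherit the inserts, yet fluorescent endosperm sometimes accompanies a nonexpressing embryo. The reverse is less common. Expect your present routine to overstate expressing seedlings by around a tenth, with a few events failing completely. Choosing 3:1 families does not remove the risk.

1. Retain several independent events until testing is finished. Sowing more of a completely dark event achieves nothing.
2. Take a random sample of grains from each, including dark ones. Excise embryos at 20–25 days after anthesis, or cut the embryo halves from mature grains. Germinate them for a few days in numbered positions.
3. Score each seedling and its endosperm. Tally both positive as a, endosperm alone as b, seedling alone as c, and both negative as d.
4. Forecast the expressing seedlings from N positive grains as N × a/(a+b). When n positive grains produce no failures, the 95% upper limit on the failure rate is about 3/n. You therefore need about 60 without a failure to support a limit of 5%.
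5. For each tissue separately, test 1:1, 3:1 and 15:1 by summing (observed − expected)²/expected. Reject a ratio above 3.84, and accept that none may fit. Inspect b and c even when the ratios match, since totals can conceal individual disagreements.
6. Report the result as expressing loci. An event with several Southern bands can still segregate 3:1.
7. Select finally on seedling expression. Run PCR on dark seedlings to separate silent carriers from noncarriers, and score the following generation too.

Silencing of complex inserts and dosage in triploid endosperm are possible explanations, but neither is proven. The rough rate also has a narrow basis and may change with cultivar, promoter or grain maturity, so let your own tallies govern the routine.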